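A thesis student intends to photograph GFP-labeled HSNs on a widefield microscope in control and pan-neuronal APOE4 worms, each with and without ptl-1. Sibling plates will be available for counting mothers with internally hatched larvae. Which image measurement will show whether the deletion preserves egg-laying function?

A useful measurement must vary with function. Soma appearance fails, because the deletion alone changes it without increasing internal hatching. Proximal axon kinks and hooks qualify: although they resemble guidance errors, they accumulate in adults and track internal hatching and its partial rescue.

So sterilize the imaging animals, score side views blind on adult day 3, and divide kinked or hooked axons by all axons scored. Blebbing, beading and loss also track hatching, so count them separately, confirming loss independently of GFP. Infer rescue only if fertile siblings give the same genotype ranking.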